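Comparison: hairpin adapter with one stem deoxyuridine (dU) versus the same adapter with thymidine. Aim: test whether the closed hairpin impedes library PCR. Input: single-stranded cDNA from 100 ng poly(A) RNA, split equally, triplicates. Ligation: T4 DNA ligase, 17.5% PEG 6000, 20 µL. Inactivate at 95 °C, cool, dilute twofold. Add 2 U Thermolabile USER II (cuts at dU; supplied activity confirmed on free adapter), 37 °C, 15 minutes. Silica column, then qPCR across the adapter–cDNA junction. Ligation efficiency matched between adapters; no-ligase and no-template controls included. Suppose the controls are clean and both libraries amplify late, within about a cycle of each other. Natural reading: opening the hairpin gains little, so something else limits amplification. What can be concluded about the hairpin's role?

Similar amplification argues against a hairpin effect only if the libraries contained comparable amounts of ligated product, the signal came from that product, and the hairpin was actually open in one of them.

The split input and matched ligation establish the first condition, while the junction assay and clean controls support the second. The third rests on having added USER II. Its activity was confirmed on free adapter, but the experiment requires cleavage of ligated adapter in a heated, diluted ligation mixture.

The temperature is suitable, since the enzyme is added after cooling. A short hairpin should also refold quickly, restoring the duplex around the dU. A single cut would leave the stem paired at 37 °C, but PCR denaturation would release the severed arm, so one dU is sufficient in principle.

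The reaction conditions are less secure. Twofold dilution leaves 8.75% PEG, along with ligation buffer and denatured ligase. USER can work in ligation mixtures, so inhibition cannot be assumed. However, this mixture has been heated to 95 °C with concentrated PEG, which could leave the DNA aggregated or poorly accessible. Unligated adapter, normally in large excess, also competes for 2 U of enzyme during only 15 minutes. The column comes after digestion and cannot relieve either problem, and none of the controls measures cleavage.

Incomplete cleavage could account for the result. Suppose opening improves amplifiable yield twentyfold, but only 5% of molecules are cut. The overall gain is then 0.95 + (0.05 × 20), or about twofold, which is one cycle. A strongly inhibitory hairpin that mostly stayed closed would therefore give the same late, closely spaced curves as a harmless hairpin with some other limitation.

The data show that this USER treatment gave little benefit, but the hairpin's role remains unresolved. The comparison should be repeated with the ligation products purified before digestion in the recommended buffer, and with cleavage verified on a denaturing gel using a defined cDNA-sized ligation product carried through the same steps. Only if that product is mostly cut and the libraries still amplify together should the main limitation be sought elsewhere.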